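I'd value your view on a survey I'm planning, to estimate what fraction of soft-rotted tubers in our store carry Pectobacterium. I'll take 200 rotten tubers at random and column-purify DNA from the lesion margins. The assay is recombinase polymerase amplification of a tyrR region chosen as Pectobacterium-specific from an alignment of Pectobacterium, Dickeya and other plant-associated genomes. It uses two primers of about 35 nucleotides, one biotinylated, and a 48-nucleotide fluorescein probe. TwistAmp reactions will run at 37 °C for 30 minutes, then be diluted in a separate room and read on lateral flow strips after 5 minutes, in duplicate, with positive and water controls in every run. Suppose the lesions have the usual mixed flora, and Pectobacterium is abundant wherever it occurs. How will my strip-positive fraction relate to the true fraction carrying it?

My first question is whether anything else in a rotten tuber could turn the strip positive. Dickeya and other enterobacteria carry tyrR, and recombinase polymerase amplification tolerates scattered mismatches, so a region distinguished by only a few bases would inflate the count. Here, though, the region was chosen against Dickeya and other plant-associated genomes, and a relative would have to support both priming and recognition by a 48-nucleotide internal probe. With a well-diverged region, I think that is unlikely to be common. Water controls can't test it, so I'd run some Dickeya and other lesion isolates and sequence a handful of positive products.

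Next I consider signal without target, from primer-probe products or amplicon carryover. With the standard blocked, cleavable probe and matching nuclease chemistry, such products should be uncommon. Diluting in a separate room and reading at five minutes also limit false lines, and any problem frequent enough to shift the estimate materially should show in the water controls.

Could I miss real carriers? Tuber polysaccharides and phenolics can inhibit amplification, but column purification removes most of them. With abundant target, inhibition would have to be nearly complete to erase a band, which seems unlikely.

I therefore expect the strip-positive fraction to track the true fraction closely, with assay bias probably smaller than the sampling uncertainty, which is at most roughly seven percentage points either way at 95% confidence for 200 tubers. That figure estimates carriage among rotted tubers, without establishing that Pectobacterium started each rot.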